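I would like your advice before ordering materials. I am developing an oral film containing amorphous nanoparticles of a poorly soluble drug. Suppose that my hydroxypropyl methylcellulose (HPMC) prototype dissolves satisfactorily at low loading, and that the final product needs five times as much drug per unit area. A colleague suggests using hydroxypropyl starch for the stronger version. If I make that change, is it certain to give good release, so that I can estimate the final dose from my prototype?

An estimate from the prototype could badly overstate the dose released. In HPMC films of this kind, a fivefold rise in loading can cut the released mass by more than half, so even assuming the same milligrams as before is unsafe. Entrapment, weight and thickness give no warning.

No, starch is not certain to work for your drug. It restores release for curcumin–chitosan nanoparticles, but the reason is unsettled, and your drug may do perfectly well in HPMC. Work in this order.

1. Cast HPMC films at the final loading and at the prototype loading. Test equal areas side by side, and compare both milligrams and percentage released. This comparison matters most. If the final loading releases enough, keep HPMC.

2. If release collapses, repeat both loadings under sink conditions, confirmed against the drug's measured solubility in your medium. Assay filtered medium, unfiltered medium and the extracted spent film.

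3. If the collapse vanishes, or the missing drug is present as solids in the medium, fix the assay. Drug left in the film points to the formulation.

4. For a film that retains drug, try starch first. Start from the curcumin recipe, which uses 15% w/v hydroxypropyl starch, pregelatinized at 80 °C, with 5% w/w glycerol. Cast at a liquid height of 4 mm and dry at 60 °C for 3 hours. Give small adjustments low priority, because propylene glycol, polyvinyl alcohol and alginate do not rescue the curcumin HPMC film at high loading.

5. Measure the starch film's release at the final loading, again beside a low-loading control. Matrices that look alike when lightly loaded can differ sharply when heavily loaded.

6. Check thickness, content uniformity and storage stability. The curcumin starch film is thicker, narrowly misses the uniformity limit and shows some crystallization in accelerated storage.

Run the HPMC comparison now, and commit to starch only if you need it and it passes at your final loading.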